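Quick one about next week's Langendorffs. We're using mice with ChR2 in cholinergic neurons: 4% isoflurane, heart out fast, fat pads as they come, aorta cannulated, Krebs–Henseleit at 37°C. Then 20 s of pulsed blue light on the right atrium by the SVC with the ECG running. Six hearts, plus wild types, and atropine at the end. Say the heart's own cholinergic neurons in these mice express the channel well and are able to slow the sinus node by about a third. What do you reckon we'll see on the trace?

The response needs working neurons, acetylcholine release and a responsive sinus node, so each handling step can be checked against those.

Isoflurane can depress ganglionic transmission and sinus rate, but it washes out within minutes of perfusion. Channelrhodopsin also excites the postganglionic cells directly. Little effect should remain after ten to fifteen minutes of stabilisation.

Excision cuts the vagi and could injure the ganglia in the fat pads. However, these lie against the back of the atria, away from the aortic cannula, and the pads are being left as they come. Their axons near the node also carry the channel and remain excitable in the short term. Losing the response would take substantial damage around the SVC and posterior atrial wall, which might explain one weak heart but hardly six.

Blue light can warm tissue or produce artefacts on exposed electrodes. Brief pulses should cause little warming, which would slightly speed the heart anyway, and artefacts are locked to the pulses and would also appear in wild types.

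The trace should therefore show P–P and R–R intervals lengthening within a second or so of light onset. With adequate illumination, the rate should fall by up to about a third, for example from 360 to around 240 beats per minute. Slowing should persist through the 20 s, perhaps fading slightly, and reverse within seconds afterwards. Some PR prolongation, altered P waves or an occasional dropped beat may appear. Wild types should show essentially no change, and atropine should abolish the response.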